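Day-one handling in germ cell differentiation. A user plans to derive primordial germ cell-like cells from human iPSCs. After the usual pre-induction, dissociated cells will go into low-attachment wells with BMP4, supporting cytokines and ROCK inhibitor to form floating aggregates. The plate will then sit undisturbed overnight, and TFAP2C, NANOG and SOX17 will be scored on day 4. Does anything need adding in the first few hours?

Leave the plate alone and follow the normal aggregate protocol. An addition in the first hours is relevant to attached cultures induced with a Geltrex overlay, where the two-hour schedule yields germ cell-like cells and waiting until the next day may forfeit them. These cells will be floating aggregates driven by cytokines already in their medium, so there is no overlay to bring forward. Let them aggregate overnight, maintain the cytokines as the protocol directs, and count the triple-positive fraction on day 4 as planned.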